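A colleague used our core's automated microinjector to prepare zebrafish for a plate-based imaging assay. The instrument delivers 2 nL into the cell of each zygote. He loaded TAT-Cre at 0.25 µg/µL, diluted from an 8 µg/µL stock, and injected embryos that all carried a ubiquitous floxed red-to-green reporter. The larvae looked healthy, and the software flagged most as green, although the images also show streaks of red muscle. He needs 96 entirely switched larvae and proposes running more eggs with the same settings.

He should raise the dose before scaling up. His settings deliver 2 nL × 0.25 µg/µL, or 0.5 ng, which typically gives healthy mosaics. That mass sounds generous by mRNA standards, but protein is not replenished by translation, and automation does nothing to change how much an embryo needs. The next run should go as follows.

1. Set the dose to 1 ng. This doubling should turn full conversion from the exception into the usual outcome. If the delivered volume is uncertain, err towards 2 ng. Going to 10 ng gives essentially complete conversion but costs about half the embryos.

2. Divide the dose by the volume. At 2 nL, he needs 0.5 µg/µL, so he should mix 1 µL of his stock with 15 µL of ultrapure water, on ice, on the morning of injection.

3. Calculate carriers as larvae wanted ÷ (healthy fraction × fully converted fraction). With about two thirds usable, 96 larvae require roughly 145 carriers, and 192 gives a margin. A cross producing only half carriers would need twice as many eggs.

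4. Confirm that the needle enters the cell at the one-cell stage. Protein released into the space under the chorion will not convert the embryo, despite its penetrating tag. Set aside uninjected siblings and mock-inject others on the same machine.

5. Score both channels at four days. The software must require even green and absent red, because green alone also passes mosaics. If healthy mosaics still predominate, double the dose again. Back off if death or malformation clearly exceeds the control level.

The 1 ng target is a nominal figure based on a single lot and reporter, and the onset of toxicity between 1 and 10 ng is not known. He can check it on this instrument by running 0.5, 1, 2 and 5 ng and selecting the highest yield of healthy, fully green larvae.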